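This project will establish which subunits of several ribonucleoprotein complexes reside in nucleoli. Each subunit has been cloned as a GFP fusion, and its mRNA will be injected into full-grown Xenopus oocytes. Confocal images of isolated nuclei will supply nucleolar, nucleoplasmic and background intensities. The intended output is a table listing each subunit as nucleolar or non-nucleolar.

Enrichment will be nucleolar divided by nucleoplasmic intensity, both background-subtracted, in unwashed nuclei. Oocyte ratios near or below one will be recorded as unresolved. These nucleoli predate injection, so genuine residents can fail to accumulate, probably because their sites are occupied and rarely vacated. Within one complex, Gar1 and Nhp2 accumulate while Dkc1 and Nop10 do not detectably.

Intact, nuclear fusions that fail while Gar1 works will be retested in embryos after gastrulation. Dkc1, which accumulates there, will start there. Evidence is limited, so other core subunits will be piloted in both systems.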